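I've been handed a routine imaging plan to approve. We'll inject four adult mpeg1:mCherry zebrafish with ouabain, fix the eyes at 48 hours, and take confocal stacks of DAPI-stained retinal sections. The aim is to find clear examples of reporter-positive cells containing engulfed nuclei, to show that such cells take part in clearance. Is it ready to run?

We'll be finding cells by a label in stressed tissue, where labels can fade. Blood analysers undercount isolated neutrophils for that sort of reason, since handling makes the cells release the enzyme used to identify them. In retina at 48 hours, mpeg1:mCherry misses many apparent macrophages, so a census would need L-plastin counts, backed by Mpx and H&E.

But overlooked cells mislead only when the claim depends on them, as a total or a proportion does. Ours is that some red cells engulf dead ones. A clear example stands however many dark cells surround it.

The plan can run as written. I'll look for an intact nucleus and a separate pyknotic one within the same red cytoplasm, confirm enclosure through the stack, and save examples from each fish.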